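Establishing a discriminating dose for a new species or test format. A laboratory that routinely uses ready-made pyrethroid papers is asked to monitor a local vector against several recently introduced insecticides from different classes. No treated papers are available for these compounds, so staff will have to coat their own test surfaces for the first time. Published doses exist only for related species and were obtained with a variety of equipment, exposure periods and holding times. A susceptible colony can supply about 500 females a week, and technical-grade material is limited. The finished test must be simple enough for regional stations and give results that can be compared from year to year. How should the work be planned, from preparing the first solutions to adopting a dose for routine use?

Settle the coating method for each compound first, then measure the colony's dose response, and finally validate a candidate dose. The carrier and test format can change potency many times over, so published doses are only starting points. Standard 250 mL glass bottles and the WHO bottle protocol are the best default.

- Prepare acetone stocks corrected for purity, and store them cold in sealed amber glass. Weighing 20 mg into 10 mL conserves material. Coat with 1 mL per bottle and fix the drying time, usually 24 hours.

- Pilot the carrier. Clothianidin and flupyradifurone need the oil adjuvant MERO to limit crystallisation and aid uptake. Compare 200, 800 and 1,500 ppm with matching blanks, adding 2,000 if kill is poor, then hold the lowest effective, harmless level constant across doses. Chlorfenapyr uses acetone alone.

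- Take care when borrowing doses between bottles and glazed tiles. Pyrethroids, bendiocarb and pirimiphos-methyl transfer roughly by area, but compounds needing MERO can be one to two orders of magnitude weaker on tiles, where clothianidin is also more sensitive to the oil level. The gap may differ for your species, so if you choose tiles, settle MERO first, starting near 2,000 ppm, and range-find up to 500 mg/m².

- Expose unfed females aged three to five days for one hour, then hold with sugar at 27 ± 2°C and about 75% humidity. Score at 24 hours, or 72 for chlorfenapyr. Pyriproxyfen needs blood-fed females and an egg-laying endpoint.

- Find the range with five tenfold steps of 25 females each. Follow with six doses spanning about 10 to 100% mortality, using 50 females per dose and 50 controls, on three independent batches. Allow four to six weeks per compound, starting with the one due for local use.

- Correct for control mortality of 5 to 20% and repeat above that. Fit a probit model and take twice the LC99 as the candidate, stating that rule because some protocols use LC99.9.

- Confirm at least 98% mortality in several hundred colony females, at a second laboratory and, ideally, in a little-exposed field population.

If mortality plateaus, revisit the carrier and holding time before raising the dose. Topical application helps separate poor uptake from low toxicity, but is too laborious for routine monitoring.

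Send stations premeasured aliquots and one protocol specifying bottle shelf life and reuse. Check each batch against the colony, so that coating drift is not mistaken for resistance.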